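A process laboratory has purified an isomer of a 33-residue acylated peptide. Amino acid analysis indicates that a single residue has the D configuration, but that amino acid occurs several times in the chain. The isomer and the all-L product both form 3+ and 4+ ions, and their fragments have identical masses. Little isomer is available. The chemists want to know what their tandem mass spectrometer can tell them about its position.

Inversion changes no mass, so any positional information must lie in fragment intensities. In higher-energy collisional dissociation, backbone cleavages compete, and a D-residue can increase the share taken by a nearby cleavage.

Those shares also depend on precursor charge, which makes charge the first decision. One might deduce that 3+, with less mobile protons, preserves stereochemical differences better. Yet 3+ can give a full ladder with no site information while 4+ reveals the site. The mechanism is unknown, and the evidence covers one lipidated peptide on one instrument. Start with 4+ for this similar, scarce material. For dissimilar peptides, first compare charges using a known central epimer.

Contrast fades by about 40% normalised collision energy, so begin at 20% and tune within 15–30% for difference rather than signal. Because intensities fluctuate, collect about twenty spectra per material under identical conditions. Match b and y ions within 10 ppm, keeping fragment charges separate.

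Raw intensity scales with the amount sprayed. Dividing within each spectrum removes that factor:

I = fragment intensity / sum of all matched fragment intensities.

Subtracting the reference then removes the sequence's ordinary cleavage preferences:

ΔI = mean I(isomer) − mean I(all-L).

Calculate this for each doubly charged y ion, since b ions and triply charged y ions tell much less. Apply a t-test against replicate scatter, and check that independent reference runs give ΔI near zero.

Plot ΔI along the sequence and take the strongest significant gain. Since y(n) contains the last n residues, it arises from cleavage after residue 33 − n. The favoured cleavage lies about one or two bonds C-terminal to the D-residue, giving candidates 33 − n and 32 − n. Report about three residues around them, and confirm with a synthetic epimer.

All-L contamination dilutes the gain, and sites near the termini may give none, so a flat profile cannot exclude inversion.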